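A hasty reader of a Pichia colony blot might decide that methanol does nothing to a methanol-inducible promoter, since yeast that secrete a protein strongly can stain equally darkly with and without it. Probably the uninduced promoter leaks, its product collects on the membrane, and the stain saturates.

The general point is that a large cut in supply can make little difference to something that collects material and is easily filled. Equal outcomes then say little about dependence.

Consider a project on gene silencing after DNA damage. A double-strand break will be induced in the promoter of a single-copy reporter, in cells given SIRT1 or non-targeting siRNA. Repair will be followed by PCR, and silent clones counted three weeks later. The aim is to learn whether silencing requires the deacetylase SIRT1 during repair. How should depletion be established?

Here too, a reduced supply feeds a small collector, which may fill regardless. SIRT1 that escapes knockdown corresponds to the promoter's leak, and the break to the membrane. Total protein can fall sharply, and p53 acetylation rise, while occupancy at the break falls only modestly, probably because one locus takes few molecules. Unchanged repair or silencing would then be misread as proof of independence. The match has a limit: diluting a sample can relieve a saturated stain, but no dilution of a lysate reveals where its protein was.

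Depletion must therefore be established on the chromatin. Collect it before induction, when induction ends, and 4, 16 and 24 hours later. Immunoprecipitate SIRT1 and its substrate mark H4K16ac, including IgG and total histone controls. Amplify a distant locus and a region beside the cut, so that broken molecules count. Interpret an unchanged outcome only if SIRT1 stays near background and acetylation stays elevated across the series. If SIRT1 merely comes late, change to a degron or knockout and repeat the measurements.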